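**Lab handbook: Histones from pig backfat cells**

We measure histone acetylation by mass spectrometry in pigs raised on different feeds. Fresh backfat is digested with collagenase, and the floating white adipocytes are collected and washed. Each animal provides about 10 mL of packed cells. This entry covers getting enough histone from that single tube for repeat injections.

Put acid straight onto the intact cells. Preparing nuclei beforehand can forfeit half to two thirds of the yield, and cells consisting almost entirely of fat have little cytoplasm to clear away.

1. Drain the cells and add 0.33 M H₂SO₄, which dissolves histones while precipitating most nonbasic proteins. One packed-cell volume is a starting guess.
2. Give five Dounce strokes at once, so that acid reaches the chromatin.
3. Spin for 10 minutes at 250 × g to float the oil, then discard it.
4. Remix the pellet and watery layer in a fresh tube, because both can hold histones.
5. Rotate for 2 hours at 4°C to finish extracting.
6. Remove debris at 100,000 × g for 60 minutes at 4°C.
7. Concentrate the supernatant's protein by precipitation with 25% trichloroacetic acid. Roughly two thirds should be histone, judged by staining.

Support for this method is limited and comes from human cells. For pigs, confirm recovery and acid volume by blotting H3 and H2B in equal cell equivalents of extract and whole cells.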